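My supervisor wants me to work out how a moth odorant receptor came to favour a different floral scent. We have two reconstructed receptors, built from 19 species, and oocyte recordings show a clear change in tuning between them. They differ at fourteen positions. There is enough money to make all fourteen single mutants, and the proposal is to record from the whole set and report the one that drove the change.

Making all fourteen sounds exhaustive, but it only exhausts a list that could be wrong. Nineteen species leave room for a residue that arose in several younger groups to masquerade as a single ancestral replacement. It could win my screen without ever having changed on this branch, while the real contributor might be missing from my constructs.

I'll therefore spend the first weeks on antennal transcriptomes and genomes, collecting every usable homolog. Early-diverging moths within each group matter especially, since they can reveal that the residue was initially absent. Close outgroups go in too. From that alignment I'll recompute the phylogeny, the two receptors and their differences. For each site I'll tally independent gains, check both ancestral posteriors and test whether the answer stabilizes across subsamples of growing size.

Only then will I order single and combined mutants, using the recomputed older receptor. If the new ancestors show the same tuning as the old ones, I mustn't take that as support for the old list, because different sequences can behave alike. I'll propose a historical driver only if it both belongs on the branch and retunes the receptor. Retuning alone shows what the mutation can do.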